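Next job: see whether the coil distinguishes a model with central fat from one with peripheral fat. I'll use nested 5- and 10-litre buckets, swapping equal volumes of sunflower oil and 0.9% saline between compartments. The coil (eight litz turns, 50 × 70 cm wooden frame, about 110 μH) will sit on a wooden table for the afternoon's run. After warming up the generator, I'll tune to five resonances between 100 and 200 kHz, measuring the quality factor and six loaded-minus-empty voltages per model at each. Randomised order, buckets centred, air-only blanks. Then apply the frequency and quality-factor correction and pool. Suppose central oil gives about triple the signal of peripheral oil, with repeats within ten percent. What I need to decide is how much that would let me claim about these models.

Let's imagine our conclusion proves wrong despite clean blanks and tight repeats. What could we have missed? One candidate is the floor or table absorbing energy and altering the quality factor. To fake a threefold difference, that loss would have to change substantially with the model. But wood absorbs very little here, the coil stays put, and we measure the quality factor and randomise the order. Any steady background loss affects both models alike, so we can dismiss this.

Next, let's ask what generates the signal. Oil barely conducts, so we are measuring eddy currents in saline, and their loss in a cylinder grows with the fourth power of radius. If we idealise the buckets as equal-height compartments of equal volume, the core contributes a quarter of the full cylinder's loss and the surrounding ring three quarters. Moving saline outwards therefore gives roughly triple the signal, just as supposed. Our air-only blanks cannot show whether the oil itself contributes, and replacing it with air at the same saline geometry should give nearly the same result. That would undermine a claim of sensing fat directly, but it leaves the difference between the models intact.

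So we can claim that the coil reproducibly distinguishes these two centred, equal-volume arrangements, with a contrast far beyond the ten percent scatter and in the direction physics predicts. We should describe it as sensitivity to where the conducting saline sits, with oil displacing it. Whether it measures visceral fat in bodies of differing size and shape remains a separate question.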